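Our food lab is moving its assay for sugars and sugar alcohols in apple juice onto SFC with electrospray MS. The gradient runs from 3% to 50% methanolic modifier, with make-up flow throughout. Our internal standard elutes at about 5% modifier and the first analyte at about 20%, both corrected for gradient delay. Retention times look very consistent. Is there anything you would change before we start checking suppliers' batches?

Your standard elutes in about 95% CO2, while all your analytes elute with far more modifier. In such CO2-rich flow the electrospray can pulse, even with make-up, so the standard's area may jump between injections without any shift in retention. Dividing by it would pass that noise to every sugar.

Move the start from 3% to about 16%, just under what the first analyte requires. Then inject one spiked juice preparation about six times under each program. Work out the relative standard deviations of the standard's area, the sugar areas and their ratios. This check matters because experience with raising the start is limited, and your hardware may not pulse at all.

Look closely at the front of the new chromatogram. The first sugars must remain resolved, and such a weakly retained standard may now run into the solvent front. If it does, or if the ratios vary more than the sugar areas alone, choose a standard that elutes among the sugars. Sorbitol would need to be isotope-labelled, since apple juice contains it naturally.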